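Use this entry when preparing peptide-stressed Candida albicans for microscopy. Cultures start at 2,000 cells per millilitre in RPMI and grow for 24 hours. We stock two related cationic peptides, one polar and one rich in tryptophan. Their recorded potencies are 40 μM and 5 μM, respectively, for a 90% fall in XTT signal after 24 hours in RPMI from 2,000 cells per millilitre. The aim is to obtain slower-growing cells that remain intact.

1. Check the conditions behind the potencies. Values from brief killing in low-salt buffer can mislead, because analogues tolerate salt differently. These values already match our medium, inoculum and duration, so use them without correction.
2. Take the usual quarter to half of each, which should leave enough biomass. Add 10 to 20 μM of the polar peptide or 1.25 to 2.5 μM of the tryptophan-rich one.
3. Confirm substantial but reduced growth and mostly intact membranes before imaging, since inhibition curves vary in steepness.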